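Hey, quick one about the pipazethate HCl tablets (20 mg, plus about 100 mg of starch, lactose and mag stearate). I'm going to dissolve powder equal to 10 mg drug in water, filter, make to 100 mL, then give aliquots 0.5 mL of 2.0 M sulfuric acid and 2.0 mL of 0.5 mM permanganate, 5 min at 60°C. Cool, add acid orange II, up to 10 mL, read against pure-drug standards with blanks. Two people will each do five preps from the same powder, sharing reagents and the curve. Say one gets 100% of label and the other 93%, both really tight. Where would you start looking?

With the powder, reagents and curve shared, a tight seven-point gap points to something each person does consistently but differently.

Lactose could consume some permanganate in warm acid, leaving more dye and reading as extra drug, while starch and stearate mostly stay on the filter. But both people carry the same excipients, so this could only separate them through a handling difference, and it would push results high. It's a poor first suspect for 93%.

Heating could matter if oxidation is still proceeding at five minutes, since a cooler bath or earlier cooling would read low against someone else's curve. Extraction is simpler still: because you filter before making to volume, any liquid left in the paper and residue is lost drug. Leaving 2 mL of a 30 mL extract unrinsed costs roughly 7%, very reproducibly.

I'd start with dissolution and filter rinsing. Have both people assay both sets of filtrates, plus the same pure-drug standard. If 93% follows the filtrate, standardise shaking, rinsing and making to volume. If it follows the person and appears in the standard too, compare heating, cooling and pipetting, especially of the permanganate. Don't assume the 100% is right just because it matches the label.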